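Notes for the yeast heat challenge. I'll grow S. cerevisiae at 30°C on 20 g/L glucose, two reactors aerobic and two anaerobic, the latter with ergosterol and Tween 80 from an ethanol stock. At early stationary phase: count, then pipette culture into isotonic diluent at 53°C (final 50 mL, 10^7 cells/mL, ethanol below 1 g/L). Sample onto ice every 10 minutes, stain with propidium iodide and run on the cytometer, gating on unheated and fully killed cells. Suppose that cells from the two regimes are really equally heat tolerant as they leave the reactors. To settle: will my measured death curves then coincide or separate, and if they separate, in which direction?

Propidium iodide enters cells once heat has broken down the membrane barrier, so each curve reflects the cells' tolerance and the conditions in the heating flask. Dilution gives both groups the same temperature, cell density and essentially the same medium, apart from a little carried-over broth.

Ethanol in that broth is worth a quick calculation, since it fluidises membranes and could speed death in the anaerobic group. Fermenting 20 g/L glucose gives at most about 10 g/L, plus some from the supplement stock, but the cells are heated in less than 1 g/L, or roughly 0.13% by volume at most. Appreciable heat sensitisation takes concentrations on the order of tens of grams per litre. Ethanol also crosses membranes within seconds, so the cells will not retain an internal load after dilution. Carryover is too small to matter.

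If the cells leave the reactors equally tolerant, the death curves should coincide within replicate scatter, with similar times to 50% staining. Dilute directly as planned, with no washing or ethanol matching needed.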